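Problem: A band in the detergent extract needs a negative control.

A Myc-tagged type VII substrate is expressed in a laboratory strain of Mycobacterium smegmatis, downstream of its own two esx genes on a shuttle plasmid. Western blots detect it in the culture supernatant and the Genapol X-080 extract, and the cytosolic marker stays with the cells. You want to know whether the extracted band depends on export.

Delete both esx genes from the plasmid, leaving the promoter, the substrate's ribosome-binding site and its tagged gene intact. This can clear both fractions, whereas a secretion motif mutation can empty the supernatant yet leave the extract band at full strength. Blot whole cells, supernatant, extract and extracted pellet from both strains, including lysis and native surface markers. Use the control only if the substrate is clearly present in cells and absent from both extract and supernatant. Support comes from a single substrate, so inspect your own extract lane before relying on it.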